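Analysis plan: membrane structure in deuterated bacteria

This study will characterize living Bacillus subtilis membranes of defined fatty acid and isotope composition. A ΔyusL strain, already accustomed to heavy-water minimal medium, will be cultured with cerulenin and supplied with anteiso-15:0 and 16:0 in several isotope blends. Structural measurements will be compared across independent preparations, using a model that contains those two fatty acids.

Sample eligibility will depend on measured composition and growth. The calculated 0.25% carryover after two 1:20 passages will not qualify a culture, because published experience puts native chain removal plus adaptation to feeding at five to eight. We will reserve time for eight.

Before inoculation, we will specify a maximum native fraction and an allowable difference between consecutive regrowth times. Cultures will be transferred 1:20 at OD600 0.8–1.0, with each interval recorded. GC/MS of the starter and each passage will give the native fraction, defined as the amount of unsupplied native chains divided by total chains. Persistent species will be sought in uninoculated medium with BSA.

Each series will include a cerulenin control lacking fatty acids. Growth in that control will invalidate the series, which will be repeated after fresh inhibitor is titrated.

Isotope fractions entered in the model will come from the harvested material, as incorporation does not mirror the feed. Cultures missing either criterion will undergo further monitored passages, and those satisfying both will be harvested for analysis.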